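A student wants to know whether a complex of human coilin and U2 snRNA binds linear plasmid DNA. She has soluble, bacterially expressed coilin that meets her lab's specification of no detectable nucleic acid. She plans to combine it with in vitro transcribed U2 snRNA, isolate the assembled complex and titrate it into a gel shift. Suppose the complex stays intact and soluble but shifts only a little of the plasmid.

**1. When does a small shift give a misleading picture of coilin?**

It misleads when the question concerns the protein alone and the sample still contains RNA from E. coli. That RNA can accompany coilin even through SDS-PAGE and electro-elution, and it interferes with DNA binding. In that setting, you digest with RNase and verify soluble, RNA-free protein before accepting a weak result.

**2. Should this student digest her sample first?**

No. She starts from clean protein and adds U2 snRNA on purpose, because the complex is the thing she wants to measure. RNase would destroy it, and any shift seen afterwards would answer a different question. The untreated complex is the correct sample.

**3. How should she run and report the experiment?**

She should keep the reactions free of RNase and carry out the titration as planned. Plasmid alone marks the free probe, and complex alone shows which stained bands come from the sample itself. She should then report that the coilin–U2 snRNA complex binds this plasmid weakly under her conditions.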